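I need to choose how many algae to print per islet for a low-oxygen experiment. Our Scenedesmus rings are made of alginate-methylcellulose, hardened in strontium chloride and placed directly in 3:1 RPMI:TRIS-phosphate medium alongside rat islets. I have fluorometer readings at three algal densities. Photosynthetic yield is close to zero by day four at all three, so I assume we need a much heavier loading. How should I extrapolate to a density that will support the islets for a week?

Don't extrapolate yet, because those readings probably describe dying algae. Direct transfer from strontium to an RPMI blend can cause delayed death, and a density calculated from such rings would mislead you.

Reprint the same series. As soon as the strontium comes off, submerge everything for five minutes in TRIS-phosphate medium (with 0.75 g/L sodium nitrate replacing ammonium chloride), then add your blend. Time it, since seconds achieve little. Check the rescue in your strain against unsoaked rings and rings left in algal medium. Allow four to seven days for recovery, then choose the density from dissolved oxygen measured throughout the week.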